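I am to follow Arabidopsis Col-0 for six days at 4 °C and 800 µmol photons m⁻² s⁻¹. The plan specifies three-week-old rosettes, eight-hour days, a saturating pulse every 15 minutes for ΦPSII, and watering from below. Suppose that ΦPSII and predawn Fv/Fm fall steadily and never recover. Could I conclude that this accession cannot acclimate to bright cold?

Every number would come from prodding the machinery I want to describe, and no plant escapes the prodding. A probe that acts on its target becomes part of the treatment, and when all groups receive it, nothing reveals its contribution. I recall that a fluorescent actin marker can partly correct a misshapen yeast mutant, probably by altering actin dynamics, so even the "untreated" cells have been treated.

My probe is the flash, delivered 32 times a day. It adds few photons, but pulsing chilled Arabidopsis more often than hourly can substantially inhibit it, perhaps because damage outruns repair. The evidence is thin and the size unknown. Still, the error would look just like cold injury, so I could be blaming the accession for my own schedule.

To draw that conclusion, I need to start at 60-minute intervals. Any daytime dark relaxation should stay near two minutes, since longer darkness can also cause stress. I will give companion plants the same cold and light but measure them only before dawn, comparing Fv/Fm daily and ΦPSII once at the end. If the hourly plants fall behind, I will lengthen the interval.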